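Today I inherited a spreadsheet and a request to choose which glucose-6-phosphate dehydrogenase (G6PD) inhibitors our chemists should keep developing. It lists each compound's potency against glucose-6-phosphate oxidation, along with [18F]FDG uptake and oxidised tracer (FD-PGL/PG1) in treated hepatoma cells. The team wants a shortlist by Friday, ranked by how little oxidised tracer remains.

That ranking could make me discard working inhibitors. Potency with glucose-6-phosphate does not tell me whether tracer products will rise or fall. The established inhibitors DHEA and G6PDi-1 can boost uptake and FD-PGL/PG1, although the metabolite drops with G6PD knockdown and scarcely shifts with hexose-6-phosphate dehydrogenase knockdown.

Before shortlisting, I will compare every compound with vehicle in lysates supplied with FDG-6-phosphate, then label intact cells after separate, blot-verified knockdowns to learn which enzyme makes our peak. Published results are inconsistent, making that local check necessary. I will reject no compound for a rise alone.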